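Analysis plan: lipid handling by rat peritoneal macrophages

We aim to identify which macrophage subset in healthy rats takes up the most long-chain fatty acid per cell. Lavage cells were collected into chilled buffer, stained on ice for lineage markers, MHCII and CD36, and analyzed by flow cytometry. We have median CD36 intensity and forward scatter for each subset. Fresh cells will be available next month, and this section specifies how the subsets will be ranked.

CD36 was stained on ice, whereas uptake happens at 37 °C. In naive mouse peritoneum, cold staining ranks subsets backwards: small MHCII+CD206+ macrophages are dimmer than large residents yet take up more fatty acid. MHCII-high cells gain surface CD36 within 20 minutes of warming, possibly from internal stores. Rats may differ, so direct uptake will determine our ranking.

**Primary endpoint.** We will incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two cold washes with BSA-containing buffer, we will stain for viability and subset markers, including CD206, and acquire immediately. Comparisons will be paired within rats.

**Supporting endpoints.** We predict greater uptake where CPT1A, SDHA, mitochondrial potential and, if available, Cd36 and Pparg transcripts are higher. For each subset, we will also divide background-subtracted CD36 intensity after 20 warm minutes by its cold counterpart. Ratios above one will suggest that our existing data understate receptor availability.

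Attributing uptake to CD36 would additionally require blockade or deletion.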